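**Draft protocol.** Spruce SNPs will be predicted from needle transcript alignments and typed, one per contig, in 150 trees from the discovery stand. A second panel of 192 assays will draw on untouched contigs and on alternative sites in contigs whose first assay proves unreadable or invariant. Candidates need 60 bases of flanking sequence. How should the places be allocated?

**Comments.** Some candidates share their supporting evidence with a prediction that will already have been tested. Refuting one prediction weakens its companions, whereas an unreadable test leaves them much as they were.

An invariant site probably reflects misleading reads that also support other sites on its contig. An unreadable assay probably has only a local oligo problem. Treating them alike could waste places.

Limited fish data show that monomorphism recurs along a contig while failure hardly does: retried failures match untried contigs and yield about 1.5 times as much as monomorphic ones. For spruce, this needs checking.

1. Record failed and monomorphic contigs separately.
2. Give untried and failed contigs equal priority, avoiding failed oligo sites.
3. Use monomorphic contigs last, whatever their design scores.
4. Pilot each class, multiply assay success by the polymorphic fraction, and revise the order if needed.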